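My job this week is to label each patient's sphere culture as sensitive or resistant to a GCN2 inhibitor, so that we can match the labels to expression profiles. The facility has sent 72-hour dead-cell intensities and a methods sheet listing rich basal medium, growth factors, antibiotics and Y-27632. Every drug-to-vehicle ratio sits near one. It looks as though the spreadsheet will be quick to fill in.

I can't assign those labels yet, because Y-27632 was present during dosing. It can prevent the central apoptosis that otherwise follows within three days of inhibiting GCN2. For now, each row gets "no killing with Y-27632 present; sensitivity undetermined". This effect rests on little evidence, and labs get differing results, so I'll have it tested in our cultures.

I'll request three-day-old compact spheres, washed and then treated in a crossed design: inhibitor or vehicle, supplement present or absent. Rich medium can stay, as the spheres' own gradients supply the stress. Both vehicle groups must match in health, size and compaction. After 72 hours, I'll take integrated density minus area times mean background for cores and rims separately. Drug-dependent death only without the supplement would reveal masking, with cleaved caspase-3 confirming apoptosis.

I'll add a TP53 column and request a responsive wild-type control, because killing seems to require that gene. Persistent negatives need proof that the inhibitor suppresses starvation-induced ATF4. Survival in low glutamine won't decide any label, since reports there point in opposite directions.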